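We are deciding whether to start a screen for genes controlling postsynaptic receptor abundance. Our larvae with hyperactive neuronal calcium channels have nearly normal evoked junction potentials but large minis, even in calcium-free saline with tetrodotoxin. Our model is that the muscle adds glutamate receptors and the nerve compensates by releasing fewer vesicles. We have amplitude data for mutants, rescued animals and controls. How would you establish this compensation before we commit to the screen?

Both halves of your model assume that a mini is one vesicle. At overactive terminals, minis can stay large despite those treatments, probably from multivesicular release, although the evidence is indirect. That would mimic both stronger receptor responses and reduced release.

Omit tetrodotoxin and find, for each of your three genotypes, the calcium concentration giving about 80% failures with reliable nerve excitation. Plot around 100 evoked successes and take the first peak above zero as quantal size. Recalculate release with it. A control-sized mutant peak undermines your model, whereas one that stays enlarged as calcium falls further supports bigger quanta.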